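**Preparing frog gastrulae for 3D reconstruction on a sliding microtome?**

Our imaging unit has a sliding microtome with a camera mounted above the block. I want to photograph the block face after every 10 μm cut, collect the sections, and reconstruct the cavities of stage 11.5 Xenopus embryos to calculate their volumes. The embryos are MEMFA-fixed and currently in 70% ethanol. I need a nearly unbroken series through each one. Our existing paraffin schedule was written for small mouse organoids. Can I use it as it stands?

**Best answer**

Change the clearing step to **a full night in pure xylene, 12–16 hours**. A schedule for small organoids probably allows only minutes, based on size and the rule that excess xylene makes specimens brittle. In early Xenopus embryos, yolk is a reason to go longer, and doing so is reported to improve sectioning. The proposed explanation, still untested, is that briefly cleared yolk holds alcohol and takes up wax poorly. A different microtome cannot make up for missing wax, and a torn-out centre would spoil both your photographs and your sections.

The sequence is 24 hours in 70% ethanol, an hour in absolute ethanol, an hour in absolute isopropanol, overnight xylene at room temperature, and an hour in paraffin at 65°C before embedding.

That range comes from bench experience and is not a proven optimum. Cut right through some spare embryos and record what fraction of each series is intact. To tune the time, alter only clearing within one batch. Should cores feel soft, suspect underprocessing before blaming the xylene.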